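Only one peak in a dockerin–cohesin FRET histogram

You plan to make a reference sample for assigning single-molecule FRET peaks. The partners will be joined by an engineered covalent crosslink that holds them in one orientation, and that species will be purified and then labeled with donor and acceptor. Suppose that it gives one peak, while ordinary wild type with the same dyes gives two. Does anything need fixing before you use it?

Diagnosis: Nothing needs fixing. One peak is the expected result for this sample.

When a lone peak is suspect: If labeled partners are free to bind either way, a label can shift the balance between orientations. The Ruminococcus champanellensis dockerin mutant R191A/L195E, carrying DBCO-Alexa Fluor 647 at its C terminus, lacks a FRET peak for the orientation that makes up its majority in dye-free pulling. A knockout claim in that kind of case calls for measuring the mutant with and without labels by one readout that needs no dye.

Why this sample differs: Its orientation is fixed covalently, and that form is isolated, before any dye goes on. There is no second orientation in the tube for a label to suppress. Comparing labeled and unlabeled material by pulling would add nothing to the assignment.

Action: Apply your usual background, leakage, direct excitation and detection corrections, and fit the peak. Assign it to the crosslinked orientation and use it as your reference.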